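An antibody fragment has just one arm with which to hold its antigen. When we purify such complexes to see where vaccine-boosted antibodies bind, some sites can be missing from the pictures. Possibly those antibodies prefer an older strain, and lose their grip on the vaccine antigen along the way.

Here is a case from cell culture. Heart tissue in serum-free medium gives a good first crop of cells, collected with a protease, and later crops can collapse. The tissue is still releasing cells, but the enzyme has probably removed the coating that they attach to. The chemistry differs, yet in each case our own handling may create the absence that we blame on the specimen.

Let's carry that into structural work.

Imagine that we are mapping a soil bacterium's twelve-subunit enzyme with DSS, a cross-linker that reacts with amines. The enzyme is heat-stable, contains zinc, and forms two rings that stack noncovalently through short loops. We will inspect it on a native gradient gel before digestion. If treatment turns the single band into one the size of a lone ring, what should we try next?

The rings' hold on each other resembles the fragment's single arm, and the gel is the handling that it must endure. If it fails there, we'll overestimate dissociation and blame a reaction that may be fine. We can recoat a dish, but here the repair has to be a change of test.

We know, from limited evidence, that the similar reagent DSSO can make a complex split during native electrophoresis while it stays together in solution. Modified lysines may weaken a contact that never gets bridged. For DSS we can only suspect this, so we turn next to size-exclusion chromatography. Load treated and untreated enzyme at similar concentrations in physiological buffer, on a column that resolves one, two and four rings. If the gel is at fault, the two samples should elute alike, and we digest that peak. If lone rings appear, we keep the well-separated double rings, and discard only when recovery is too low. And if links between rings prove scarce, we check those loops for lysines before adding more reagent.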